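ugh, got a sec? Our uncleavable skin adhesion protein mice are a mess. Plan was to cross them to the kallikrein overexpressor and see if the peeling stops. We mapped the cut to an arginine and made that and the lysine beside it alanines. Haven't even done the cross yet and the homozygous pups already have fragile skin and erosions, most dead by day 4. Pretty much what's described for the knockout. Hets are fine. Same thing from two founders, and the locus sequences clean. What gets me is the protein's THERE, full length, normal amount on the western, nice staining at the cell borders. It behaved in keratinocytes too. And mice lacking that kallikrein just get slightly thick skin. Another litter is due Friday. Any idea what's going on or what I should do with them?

My best bet is that the two alanines broke the protein's adhesive function. Taking out the neighbor as insurance can give you a near null, and changing just the mapped arginine may be enough. Normal abundance and border staining don't show that it binds, and a recessive knockout phenocopy in two founders fits that well. Blocking this kallikrein's cut should give something nearer the kallikrein null's thick skin. If your keratinocytes still had endogenous protein, that could have hidden the defect.

The other possibility is that another protease needs those residues for a normal maturation step. Compare mutant and wild-type epidermis on a well-resolved western, looking for a missing processed band or a slightly larger precursor.

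For Friday, arrange frequent checks and early humane endpoints with your vet, and collect homozygotes and littermates on day zero, before erosions muddy things. Take skin for histology, protein and EM, and isolate keratinocytes. Splitting in the same layer as the knockout would support loss of function. If it's a desmosomal protein, run a dispase fragmentation assay after about 24 to 48 hours in 1.2 mM calcium.

Then use those cells, or null cells, to compare rescue by wild type, the double mutant and each single mutant at matched expression. Your lead candidate is arginine to glutamine with the lysine left alone, which removes the charge but keeps similar bulk. Include a change just after the cut too. Avoid arginine to lysine, which trypsin-like kallikreins can still cut. Test each against the purified kallikrein, since cleavage may shift to the neighboring lysine. Only remake the mouse with a variant that both sticks and largely resists. If none does, crossing the overexpressor to a line with extra wild-type protein is a less decisive fallback.

Even a single change may be partly defective in mice, so compare the new homozygotes with wild type and both knockouts for survival, histology and water loss. If they're nearer wild type or the kallikrein null, cross them, confirm that cleavage drops in the skin, and score peeling before any defects of their own appear.

For now, keep the hets, but hold the big cross, since a nonadhesive allele would make failure to rescue uninterpretable.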